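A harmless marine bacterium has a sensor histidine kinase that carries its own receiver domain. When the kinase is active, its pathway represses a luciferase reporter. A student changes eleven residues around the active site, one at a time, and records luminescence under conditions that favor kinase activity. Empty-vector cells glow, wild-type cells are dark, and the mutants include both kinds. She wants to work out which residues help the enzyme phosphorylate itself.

Consider how the light reading arises. Kinase activity a supplies a level of phosphorylated regulator R(a). In a simple repression model, light is L = Lmax / (1 + R(a)/K), where K is the level giving half repression. If wild type holds R far above K, a can fall severalfold while L remains near background. Darkness then shows only that activity is sufficient. Replicates remeasure the same floor, and a Western blot reports only abundance, so a must be measured directly. The procedure follows from this.

1. Compare the mutants with both reporter controls. Confirm that glowing mutants contain receptor, and regard dark ones as undecided.
2. Purify the variants, dark ones first, with wild type and a negative control carrying alanine at the phosphoaccepting histidine. Because phosphate can move on to the receiver, replace its accepting aspartate with alanine in all these proteins, including the reference.
3. Labeling also plateaus, so use a wild-type time course to find the linear range.
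4. Incubate equal amounts of protein with [γ-32P]ATP, sample within that range and separate by SDS-PAGE. Quantify label by autoradiography and protein by Coomassie staining, in at least three repeats.
5. Calculate y = (label − background) / protein. Early on, the slope of y against time reflects the rate, so relative activity = mutant slope / reference slope.
6. Choose a cutoff outside the variation among reference preparations. One half is an arbitrary but reasonable start. A confidence interval spanning it leaves the mutant unresolved.

Low activity in a glowing strain that contains receptor identifies an important residue. Low activity in a dark strain also identifies an important residue, one that the cells concealed. Normal activity with darkness means unimportant under these conditions. Normal activity with a glow calls for tests of phosphotransfer, phosphatase activity and localization.

Report both assays, and check weak proteins for aggregation by size-exclusion chromatography. If a dark strain's protein seems wholly inactive, suspect purification damage or poor assay sensitivity. A dark mutant that cannot be assayed is sufficient for reporter control, with its kinase contribution undetermined.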